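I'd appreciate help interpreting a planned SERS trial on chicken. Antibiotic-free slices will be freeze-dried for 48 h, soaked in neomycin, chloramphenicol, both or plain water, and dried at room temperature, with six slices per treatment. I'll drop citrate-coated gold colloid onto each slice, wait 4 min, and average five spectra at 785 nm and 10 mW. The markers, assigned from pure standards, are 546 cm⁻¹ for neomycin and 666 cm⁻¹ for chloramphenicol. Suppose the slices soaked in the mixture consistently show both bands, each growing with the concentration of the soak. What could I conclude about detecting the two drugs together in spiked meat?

Let's follow the drug molecules. They soak into porous, freeze-dried muscle and are left in and on it as the water evaporates. Both are stable enough to survive room-temperature drying. When our droplet lands, some redissolve and have four minutes to reach the gold, where 10 mW at 785 nm is fairly gentle. We should therefore be measuring intact drug.

They arrive with company, though. Purines and sulfur-containing compounds from meat also bind gold, and can give bands near 666 cm⁻¹, while protein disulfides scatter near 546 cm⁻¹. Could we be reading chicken? Every slice has the same kind of background, so that alone would not make both markers climb with soak concentration, and our water-soaked slices show it directly.

There is a subtler route. Positively charged neomycin can aggregate citrate-coated gold, brightening meat bands as its dose rises. To fool us, that would have to boost a meat band at just the marker position. It would also tend to lift the rest of the spectrum and would show up at 666 cm⁻¹ in our neomycin-only slices, so the design already exposes it. The drugs may also compete for gold, but evidently not enough to erase either band.

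With the water and single-drug slices lacking the inappropriate bands, as we would expect, we can conclude that the method detects both drugs together in this spiked chicken, with concentration-dependent signals over the tested range. Soak concentration is not tissue concentration, so detection limits and performance on residues in fresh meat from treated birds would need separate calibration.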